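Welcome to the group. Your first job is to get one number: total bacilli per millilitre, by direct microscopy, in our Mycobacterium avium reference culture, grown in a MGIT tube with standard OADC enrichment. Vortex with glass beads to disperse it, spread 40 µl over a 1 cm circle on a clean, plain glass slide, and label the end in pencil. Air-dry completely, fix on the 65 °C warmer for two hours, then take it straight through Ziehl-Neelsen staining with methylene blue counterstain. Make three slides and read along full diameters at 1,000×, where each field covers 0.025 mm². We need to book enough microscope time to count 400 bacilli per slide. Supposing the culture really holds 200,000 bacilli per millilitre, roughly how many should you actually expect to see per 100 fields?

The 40 µl contains 8,000 bacilli, spread over about 78.5 mm². A hundred fields cover 2.5 mm², so I would see about 255 if every bacillus stayed in place, stained and lay evenly. I need to decide whether that survives the procedure.

Clumping could lower the count, but bead vortexing addresses it, and M. avium cords much less than M. tuberculosis. Drying may carry cells to the rim, which diameter scans underweight relative to its area, so that could cost me some. Weak acid-fastness seems a lesser worry in a healthy reference culture.

What holds a bacillus on the slide, though? In sputum it is embedded in sticky mucus. Here a waxy cell dries out of thin broth onto uncoated glass, among soluble salts. It is then flooded with hot carbol fuchsin, rinsed, treated with acid alcohol, rinsed, counterstained and rinsed again. The OADC supplies albumin, typically around 0.5% in the tube, which might act as glue. But dry albumin resists denaturation much better than dissolved albumin, so two hours at 65 °C need not make that film insoluble. The hot phenolic stain may set some of it, while some dissolves or lifts off with its cells. Broth smears are prone to washing off, and nothing here is added to anchor this one. Three slides could all lose heavily and still agree.

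So 255 is the full-recovery figure, and substantial loss is a real risk, both to the booking and to the concentration I report. I cannot calculate retention from these details. My judgement is that tens to a hundred or so is more plausible than 255. Reaching 400 bacilli takes about 160 fields at full recovery, but 800 fields at 50 per 100.

I would plan on roughly 50 bacilli per 100 fields and provisionally book for 800 fields per slide. I am moderately confident of a shortfall, but its size could differ severalfold. Before confirming the booking or reporting a concentration, I would compare one trial smear with a counting-chamber count of the same suspension.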